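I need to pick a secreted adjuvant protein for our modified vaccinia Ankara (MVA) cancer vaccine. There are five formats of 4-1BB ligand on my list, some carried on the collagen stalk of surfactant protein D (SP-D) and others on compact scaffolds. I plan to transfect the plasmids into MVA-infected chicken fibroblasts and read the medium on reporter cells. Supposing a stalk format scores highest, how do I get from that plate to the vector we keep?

A transfection screen ranks proteins made from plasmids, and the order can flip once each virus carries its own gene. The known case is SP-D–CD40L in Copenhagen vaccinia and HeLa cells. Fusions with the 12-repeat collagen segment G79–P114 beat a collagen-free linker design in the screen, then lose clearly as recombinants because they yield less protein. The reason for that shortfall is unsettled.

My ligand, vector and cells all differ, so for me this is a risk to check, and I can't assume that a compact scaffold will win. But if I build only the top scorer, I will have nothing to tell me whether I kept the weaker vector.

So I need two recombinants: the winner and a structurally different runner-up, which here means my best collagen-free format. I'll infect identically seeded fibroblasts at the same multiplicity, harvest together, and titrate equal volumes of medium on the reporter cells. An immunoblot will show how much protein each secretes. I'll keep whichever recombinant gives the more active medium.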